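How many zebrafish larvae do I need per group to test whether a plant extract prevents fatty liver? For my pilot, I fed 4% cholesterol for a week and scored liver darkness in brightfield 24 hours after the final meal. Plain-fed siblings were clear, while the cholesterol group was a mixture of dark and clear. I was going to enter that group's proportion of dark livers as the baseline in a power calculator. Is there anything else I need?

Redo the baseline first, keeping the larvae in clean, food-free water for about 48 hours before scoring. One day barely improves on scoring fed fish and misses around a quarter of responders, which would look just like protected animals. After two days, expect nearly all untreated cholesterol-fed livers to be dark, making protection easier to detect. Calculate your sample size from that new proportion, and fast every arm equally. The timing comes from sparse evidence, so track some individuals at 0, 24 and 48 hours, checking that plain-fed controls stay clear.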